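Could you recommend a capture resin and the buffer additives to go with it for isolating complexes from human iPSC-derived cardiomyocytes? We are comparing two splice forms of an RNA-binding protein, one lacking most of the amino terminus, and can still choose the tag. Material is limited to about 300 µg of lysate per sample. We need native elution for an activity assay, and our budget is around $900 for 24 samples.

I would use a C-terminal Twin-Strep tag with magnetic Strep-Tactin XT beads. Provided both splice forms share that end, the tag sits in the same context in each, and biotin elution is gentle and cheap. About 1 to 2 µL of settled beads per sample is plenty. Beads and additives should fit within $900, though check current prices.

Lyse in 50 mM HEPES pH 7.5, 150 mM KCl, 2 mM MgCl2, 5% glycerol, 0.5% NP-40 and 0.5 mM TCEP. Add EDTA-free protease inhibitors, phosphatase inhibitors and 100 to 200 U/mL murine RNase inhibitor. Rinse off the biotin-containing medium first, and add avidin to mask the biotinylated carboxylases abundant in cardiomyocytes. Clear at 16,000 g for 15 minutes, checking once that neither isoform pellets with the myofibrils.

Bind in 200 to 300 µL for one hour at 4 °C in low-binding tubes, then wash three times quickly with 0.05% NP-40 in the same buffer. Elute twice for 10 to 15 minutes in 20 µL of buffer containing 50 mM biotin at pH 8. Check the pH after adding biotin, and test this buffer in your assay.

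If your assay depends on streptavidin, choose 3xFLAG with magnetic anti-FLAG beads instead, omit the reducing agent and elute with 150 µg/mL 3xFLAG peptide. An ALFA tag with a peptide-elutable nanobody resin is another good option, particularly the cold-elution version if activity is fragile.

Run a pilot on both isoforms, blotting input, unbound, eluate and boiled beads with an anti-tag antibody, since an N-terminal antibody could miss the short form. If either disappears during binding, shorten the incubation and try 20 µg/mL MG132 (about 42 µM) in every lysate, since a shortened protein can be more prone to degradation and ordinary cocktails inhibit the proteasome poorly. Include untagged cells as your background control and normalize activity to recovered bait, because the isoforms may differ in stability. If material allows, an RNase-treated aliquot without RNase inhibitor will show which partners are bridged by RNA.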